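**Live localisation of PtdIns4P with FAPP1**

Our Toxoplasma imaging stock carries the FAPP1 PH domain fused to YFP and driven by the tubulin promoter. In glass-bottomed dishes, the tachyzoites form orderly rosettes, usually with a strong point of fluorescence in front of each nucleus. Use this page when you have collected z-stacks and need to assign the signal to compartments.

These images arise from a probe occupying a lipid that the parasite also uses. Plentiful FAPP1 can cause small vesicles of dense granule cargo to accumulate, probably by blocking their maturation. It then lights up that accumulation, which resembles the Golgi even in healthy rosettes.

1. Set up probe-free and non-binding mutant dishes alongside the stock, to establish normal granule appearance.
2. Record FAPP1 live and save the positions, because fixation disperses it. Note division stage, which can affect probe location.
3. Fix, stain GRA3 and TgSORTLR, and revisit those positions to distinguish cargo from trans-Golgi.
4. Tally dispersed, clustered or absent GRA3 in at least 50 vacuoles per condition, in three replicates. This is the essential comparison, because extra clustering exposes the probe's effect.
5. Group cells by total YFP and use only levels with control-like granules. If none qualify, change to GOLPH3, which binds roughly ten times more weakly, and repeat.
6. Report locations from accepted cells only, since induced clusters misrepresent native pools. These images cannot establish relative pool sizes.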